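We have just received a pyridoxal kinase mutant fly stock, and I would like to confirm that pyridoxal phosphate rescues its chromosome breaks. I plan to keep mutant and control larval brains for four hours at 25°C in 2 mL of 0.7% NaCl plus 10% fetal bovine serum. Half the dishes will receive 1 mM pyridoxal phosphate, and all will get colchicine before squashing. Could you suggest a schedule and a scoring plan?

It would be a mistake to write off a drop in breaks here as a side effect of better arrest. Pyridoxal phosphate does improve arrest when mutant brains are incubated with 1% glucose, where around four in ten dividing cells otherwise retain spindles in colchicine. Such experiments benefit from 1.7 mM tyrosine in every dish. Your recipe includes no added sugar, so the mutant spindles should disassemble normally and the ordinary procedure will serve.

1. Set up four groups, covering each genotype with and without pyridoxal phosphate. Leave the medium as you described it.
2. At 2.5 hours, bring each dish to 10 µM colchicine.
3. At four hours, swell the brains in hypotonic solution, fix them and prepare spreads.
4. Read at least eight brains per group, working toward 800 metaphases in each group.
5. Express each brain's result as aberrations per 100 metaphases.

Expect untreated mutants to show a handful of aberrations per hundred cells. A fall toward the control level in supplemented mutants can be read directly as rescue.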